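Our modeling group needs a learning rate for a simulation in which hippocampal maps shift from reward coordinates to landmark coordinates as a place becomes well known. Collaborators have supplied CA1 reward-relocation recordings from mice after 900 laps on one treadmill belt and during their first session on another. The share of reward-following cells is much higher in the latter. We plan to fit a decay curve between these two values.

Those values come from successive environments, so their gap equals a novelty term plus an order term. Only the novelty term must vanish with familiarity, and a second map can remain mostly goal-referenced. Request another relocation after 900 second-belt laps, with first-belt-only controls. Early minus late then estimates the decaying part, while late minus first-belt baseline estimates an offset. Fit a rate, using intervening sessions, only if decay appears. Measure this locally, since tactile-belt evidence for persistence is slight and labs conflict for unclear reasons. Virtual reality can keep spatial coding, adding little goal bias.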